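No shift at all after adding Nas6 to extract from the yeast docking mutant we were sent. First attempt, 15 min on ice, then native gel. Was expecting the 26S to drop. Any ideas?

My first bet is the incubation on ice. Nas6 probably needs the proteasome to cycle through conformations, or briefly let go of the core, before it can separate the two, and both are slow in the cold. Repeat at 30°C with 2 mM ATP, 5 mM MgCl2 and an ATP-regenerating system. Include a buffer-only sample warmed for the same time, since extracts burn through ATP and can lose 26S on their own.

Next is too little active Nas6. Try roughly 1, 5 and 10 µM from a fresh aliquot, spun to remove aggregates. If it carries a bulky tag such as GST, cleave that off. Blotting the native gel for Nas6 should show whether it at least binds free regulatory particle or base.

The third possibility is the strain, because docking mutants needn't all be sensitive. Rpt3 and Rpt5 mutants respond with just the last residue missing, whereas that deletion in Rpt2 leaves the 26S resistant, perhaps because the tail still docks. If that's your allele, switch to one lacking all three HbYX residues, and expect a modest drop. Ask the senders for the exact allele and whether they've seen it respond, and request their conditions and a known sensitive strain.

You can sort most of this out on one gel. Run wild type, your mutant and ideally that positive control, each with buffer or your highest Nas6 dose, for 30 minutes on ice or at 30°C. A drop only in the warm samples means it was temperature, while a drop in both suggests dose or time. If only the positive control responds, sequence your strain. If nothing responds, make fresh Nas6, or overexpress it in the cells instead.

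Look for loss of doubly capped 26S and a gain in free core, rather than a mobility shift. The gain is often easier to see, using an unsaturated core subunit blot or a peptidase overlay with 0.02% SDS. Check the untreated lane too, because if the mutant already has very little 26S, there won't be much left to lose.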